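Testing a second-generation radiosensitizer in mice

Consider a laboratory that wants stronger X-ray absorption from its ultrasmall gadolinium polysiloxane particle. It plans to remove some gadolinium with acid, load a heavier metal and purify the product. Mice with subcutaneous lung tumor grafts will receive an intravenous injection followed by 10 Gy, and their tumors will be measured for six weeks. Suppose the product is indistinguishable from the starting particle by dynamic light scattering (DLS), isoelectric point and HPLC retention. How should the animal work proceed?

Begin by measuring the product's own time course in blood and tumor, and choose the delay before irradiation from it. In tumor-bearing mice, an acid-treated, bismuth-exchanged polysiloxane particle can match its parent on all three tests yet circulate longer, deposit more metal in liver and remain in tumor for a day, although the parent is washed out within hours. Any new composition should therefore be regarded as having unknown kinetics.

Inject parent and product intravenously at the same mass dose. Allow three mice per formulation at each of 1 hour, 4 hours, 24 hours and 7 days, and include uninjected animals to establish background. At each time, collect blood, tumor and the major organs. Weigh every sample, digest it in 69% nitric acid in a microwave system and quantify the particle's metals by ICP-MS. Plot metal per gram against time for each tissue.

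Also size fresh particles by Taylor dispersion analysis, at 1 g/L in 10 mM Tris, 125 mM NaCl, pH 7.4. This can expose an increase of 1–2 nm that DLS overlooks, although the evidence depends on a historical value for the parent. Sizing in buffer could miss changes in protein binding or breakdown in blood, so it does not replace the animal measurements.

Read the blood and tumor curves together, because heavy elements amplify dose in every irradiated tissue that holds them. A particle that leaves tumor quickly must be caught at peak uptake, for which 30 minutes is the starting value. A particle that stays allows time for the blood to clear. Waiting is a workable rule, though its benefit over earlier exposure remains an open question.

The laboratory should thus schedule the two arms separately. It should irradiate the fast-clearing parent at its tumor peak, and give a product that proves to be retained its 10 Gy when blood is low and tumor still high, beginning with 24 hours.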